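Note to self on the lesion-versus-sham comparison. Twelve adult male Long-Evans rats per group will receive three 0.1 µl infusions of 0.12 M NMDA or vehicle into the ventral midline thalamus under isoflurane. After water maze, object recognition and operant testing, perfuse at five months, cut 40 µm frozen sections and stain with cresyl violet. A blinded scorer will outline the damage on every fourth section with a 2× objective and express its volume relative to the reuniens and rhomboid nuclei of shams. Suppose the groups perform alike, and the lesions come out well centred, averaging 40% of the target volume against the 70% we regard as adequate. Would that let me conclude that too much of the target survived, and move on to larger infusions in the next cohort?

Before we raise the dose, let's ask whether 40% outlined damage means that 60% survived. Poor placement would be one explanation for the behaviour, but the lesions are well centred. Every fourth section gives us a sample every 160 µm, which is adequate for nuclei this long, and blinding guards against scorer expectation. Shrinkage during processing should affect both groups similarly. Isoflurane does dampen NMDA receptor activity and could have limited the lesions, but that would be a reason for real sparing, and we still need to establish whether there was any.

The five months matter more. They give us time for testing, but they also give the brain time to clear dead neurons and for the scar to contract. Neighbouring tissue moves in, and the third ventricle may enlarge. We would then be dividing a shrunken remnant of the lesion by the full volume of intact sham nuclei, so tissue that has disappeared is silently counted as spared. For illustration, a lesion that destroyed 80% of the target and then contracted to half its size would score 40%. Cresyl violet adds to the difficulty because it stains glia too, and at 2× a cellular scar can be hard to distinguish from surviving tissue, although laboratories differ on whether such tracing misses much damage. Both effects could make us underestimate the loss, though we cannot tell by how much from this score.

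Can the equal performance settle it? No, because we could get that with an inadequate lesion, with compensation over time, or with tasks that do not require these nuclei. Larger infusions, meanwhile, risk damaging adjacent thalamus and producing a deficit that we would wrongly assign to our target.

So we cannot yet conclude that too much survived, and I am confident of that, although the lesions may still prove small. We should go back to the existing slides and have the blinded scorer measure the reuniens and rhomboid tissue that still contains neurons, identified at higher magnification, in both groups. We then calculate loss as one minus the ratio of surviving volume to mean sham volume, and increase the infusions only if that figure also falls clearly short of 70%.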